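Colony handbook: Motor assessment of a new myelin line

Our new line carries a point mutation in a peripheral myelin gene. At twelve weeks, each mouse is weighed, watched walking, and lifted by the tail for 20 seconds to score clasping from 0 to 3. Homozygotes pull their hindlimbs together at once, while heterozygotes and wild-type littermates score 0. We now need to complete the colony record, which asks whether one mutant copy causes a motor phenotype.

Most people would repeat the 20-second lift, get another zero, and enter "unaffected". However, a mildly neuropathic mouse can keep its hindlimbs spread for a minute or two and only then gradually close them. Most wild types stay spread for six minutes. Complete these steps before making the entry.

1. Obtain ethical approval for six minutes of suspension, because it is stressful. Leave out the homozygotes, whose impairment is already evident.
2. **Film each heterozygote and wild-type littermate during one continuous six-minute tail suspension.** This step matters most, because the difference may take minutes to appear. Fatigue is a plausible but untested cause, so do not assume that short lifts with rests will do.
3. Use a fixed support and keep the abdomen toward the camera, so that both legs can be measured. Stop if the mouse shows distress.
4. Choose landmarks and frames beforehand, and hide genotypes from the scorer to prevent bias. One reasonable but unvalidated rule is to draw lines from the tail base to each heel every ten seconds, skipping twisting or climbing.
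5. Average the angle between the hindlimbs at 1–2 minutes and at 4–5 minutes. Angles capture partial narrowing that a 0–3 score can miss.
6. Compare genotypes in each window, with the late angle as the primary outcome. Use one value per mouse per window, because frames are not independent. Late minus early angle describes the closure.
7. Check that wild types mostly remain spread, since they define the normal range. If they do not, examine the setup and background strain.
8. Plot the angle for every minute. The windows rest on limited evidence, and onset in this line may differ.
9. Corroborate closure with rotarod testing and nerve conduction, because it has causes other than neuropathy.
10. Record the duration beside any negative result. Even six normal minutes cannot exclude neuropathy or later onset.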